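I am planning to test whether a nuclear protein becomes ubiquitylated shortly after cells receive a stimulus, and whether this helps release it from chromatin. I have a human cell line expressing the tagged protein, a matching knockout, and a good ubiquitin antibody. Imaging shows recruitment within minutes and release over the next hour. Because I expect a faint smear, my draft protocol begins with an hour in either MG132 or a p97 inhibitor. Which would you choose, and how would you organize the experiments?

Begin with neither. Given beforehand, either drug can weaken the very smear you want. The likely explanation is that ubiquitin becomes stranded in existing conjugates, so little remains when you stimulate. That loss can outweigh anything gained by blocking removal, even while the protein builds up on chromatin.

First, find the peak in untreated cells by harvesting at several early times. Lyse under denaturing conditions, digest with nuclease to release chromatin-bound material, pull down the protein, and probe for both ubiquitin and the tag.

Second, if you still need a drug, compare vehicle, pretreatment, and addition at or after stimulation. Every arm needs its own unstimulated sample. Late addition makes sense but has not been validated, so it must beat vehicle to earn a place.

Third, calculate R = ubiquitin signal / recovered target signal for each lane, and report R / R(unstimulated vehicle).

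Fourth, probe another substrate induced by your stimulus, and measure free ubiquitin if you can. Losing both points toward general depletion.

Fifth, address release genetically. Put a ubiquitylation-deficient mutant into the knockout, alongside a wild-type rescue, and compare their residence times. Verify that the mutant still forms its normal complexes and, if it is a ligase subunit, supports modification of other substrates.

Sixth, treat the mutant cells with inhibitor. Any further change reflects something other than ubiquitylation of your protein. An empty knockout is no substitute, because it also removes events that depend on the protein's presence.

Treat suppression as a possibility to check in the second step, since findings differ between laboratories. Support is limited to two UV-responsive proteins after hour-long pretreatment, without direct measurement of the ubiquitin pool. Shorter exposures, later harvests or isolated chromatin may behave differently, and both drugs remain useful for blocking extraction or degradation.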